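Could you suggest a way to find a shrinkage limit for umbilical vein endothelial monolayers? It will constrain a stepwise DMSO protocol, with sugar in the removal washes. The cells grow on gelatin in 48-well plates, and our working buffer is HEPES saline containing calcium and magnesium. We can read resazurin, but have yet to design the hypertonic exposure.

Monolayers often loosen in buffers lacking divalent cations, but yours supplies both of the important ones.

The harder issue is that a limit measured in one solution will be trusted in others. That works only if injury follows volume regardless of what causes the shrinkage, and a single test substance cannot show whether it does. In your case, a salt-based limit might be too generous for the sugar washes, whereas a sugar-based one might make the cells seem more sensitive to shrinkage than they are.

Despite its mild reputation, sucrose can cost more endothelial cells than NaCl at matching nominal osmolality. The evidence across labs is mixed, so find the size and direction of any gap yourself. Build a series of each in your buffer, every 500 mOsm/kg from 500 to 4000, and measure the osmolalities. Expose neighbouring wells for 15 minutes, then compare next-day signals with each well's baseline and with washed isotonic controls. Set the limit where both solutes still leave yield essentially intact, and confirm it with the full DMSO protocol.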